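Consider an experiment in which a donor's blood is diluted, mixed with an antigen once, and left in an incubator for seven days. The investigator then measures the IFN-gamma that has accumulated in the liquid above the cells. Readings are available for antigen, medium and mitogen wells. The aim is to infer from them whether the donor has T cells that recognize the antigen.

Accumulated IFN-gamma roughly reflects responding cell numbers multiplied by secretion per cell, summed over time. Overnight, existing effectors supply it, so brief stimulation suffices. Over a week, proliferation matters, which requires lasting antigen. If blood proteases remove short peptides early, as seems likely, the total can stay near zero despite recognition. It follows that long whole blood cultures call for recombinant protein, leaving peptides for short assays or isolated mononuclear cells. This mechanism remains unconfirmed and observations vary, so verify it with a known antigen in both forms at both durations.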